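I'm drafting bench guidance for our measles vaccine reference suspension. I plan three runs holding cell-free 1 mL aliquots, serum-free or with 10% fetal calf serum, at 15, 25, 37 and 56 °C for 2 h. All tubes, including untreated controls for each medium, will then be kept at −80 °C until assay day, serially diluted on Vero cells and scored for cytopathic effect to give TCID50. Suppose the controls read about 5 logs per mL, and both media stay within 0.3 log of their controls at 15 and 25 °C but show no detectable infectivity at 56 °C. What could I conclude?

Measles virus is enveloped and can lose some infectivity on freezing and thawing, particularly without serum, so it is worth asking whether the −80 °C step distorts the comparison. Here, every tube gets the same freeze and thaw and is compared with a control in its own medium, so that proportional loss cancels. It would matter if it left too little virus to measure a decline, but your controls still read about 5 logs after freezing. It therefore cannot explain the disappearance at 56 °C.

A difference of 0.3 log is twofold, about the ordinary variability of a TCID50 assay. With a detection limit of roughly 1 to 1.5 logs per mL, depending on your dilution scheme, an undetectable result means a fall of at least 3.5 to 4 logs.

You could conclude that the suspension keeps its titre, within about twofold, for 2 hours at 15 to 25 °C with or without serum, while 2 hours at 56 °C reduces infectivity below detection in both media.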